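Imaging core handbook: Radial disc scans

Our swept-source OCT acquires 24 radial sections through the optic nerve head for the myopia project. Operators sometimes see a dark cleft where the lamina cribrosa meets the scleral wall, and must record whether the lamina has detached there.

Most operators first average more frames. That reduces noise but preserves false clefts caused by scleral birefringence.

1. Check for polarization-diversity detection, because swept-source instruments may lack it. Acquire a dense volume on one that has it.
2. With reference powers balanced, locate the cleft in |E1 + E2|², combining the two complex channels. This confirms the slice.
3. Switch to |E1|² + |E2|², which removes polarization dependence. Artifacts fill in, whereas an unshadowed, persistent cleft supports detachment.
4. Lacking such equipment, record "possible defect, birefringence artifact not ruled out," since appearance cannot decide.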